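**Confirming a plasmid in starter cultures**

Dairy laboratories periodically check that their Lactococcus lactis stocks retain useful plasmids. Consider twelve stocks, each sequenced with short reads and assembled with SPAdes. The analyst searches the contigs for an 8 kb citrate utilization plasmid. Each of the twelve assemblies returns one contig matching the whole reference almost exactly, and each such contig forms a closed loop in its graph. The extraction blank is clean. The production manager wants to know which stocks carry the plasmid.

Score all twelve stocks as carriers on the strength of the assembly search. A circular contig matching the complete reference was built from that sample's reads, so it is direct evidence that the plasmid sequence was there. Because the match includes the backbone, it cannot be explained by an insertion sequence shared with the chromosome.

Assembly searches need further support when they come back empty. SPAdes can remove a whole plasmid from both its contigs and its final graph although the reads contain it. An apparent negative must therefore be checked by mapping the reads before anyone calls it absent. That error hides plasmids, and here the plasmid has appeared in every assembly. There is no negative to investigate, and further mapping or reassembly would not change the answer.

Complete the record in the ordinary way. For each stock, list the contig, its percent identity and its reference coverage, calculated as aligned reference bases divided by reference length. Note the software versions, and tell the manager that the plasmid was detected in all twelve stocks.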